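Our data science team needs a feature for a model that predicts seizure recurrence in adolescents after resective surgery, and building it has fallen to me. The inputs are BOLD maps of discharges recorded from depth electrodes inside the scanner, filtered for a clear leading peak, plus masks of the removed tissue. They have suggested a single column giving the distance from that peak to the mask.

Distance alone would give identical scores to two very different teenagers: one with no significant cluster removed, and one whose secondary cluster was taken out. The first will probably relapse. The second may well recover, since signal loss beside the electrodes can push the true focus down the ranking.

I'll encode "peak removed", "nothing significant removed" and separate in-between levels, with those middle levels carrying no prediction.

Published support is narrow and not unanimous, so I'll compare this coding with theirs on held-out patients, counting wrongly predicted recurrences.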